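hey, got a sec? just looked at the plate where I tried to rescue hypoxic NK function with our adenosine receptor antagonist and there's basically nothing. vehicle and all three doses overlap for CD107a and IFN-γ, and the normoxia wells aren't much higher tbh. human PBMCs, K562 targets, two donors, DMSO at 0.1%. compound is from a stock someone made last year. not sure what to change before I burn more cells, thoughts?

It sounds like there was little suppression to rescue. With normoxia barely above hypoxia, even a good antagonist would look flat, so I wouldn't blame the old stock yet.

Look at the raw normoxic response first. Roughly 10 to 30% CD107a-positive NK cells with K562, over a background of a few percent, is reasonable. If yours is much lower, fix the activation: rest thawed PBMCs overnight in about 1 ng/mL IL-15, use log-phase K562 and include PMA/ionomycin. Run five to six hours, with CD107a antibody from the start and monensin plus brefeldin A after the first hour.

If both conditions respond well, the hypoxia isn't suppressing these readouts. Verify the oxygen, try 72 hours at 1% and keep cytokine support low. Even then, dilute PBMC cultures may not accumulate much adenosine, so any suppression could be independent of it.

Check the culture's age too. After a week in low-dose IL-15, the CD107a gap can close and the IFN-γ gap can reverse, probably in part because normoxic NK cells divide and make less cytokine. If yours ran that long, try day 3, or measure killing, which tends to stay impaired.

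Next I'd run one small normoxic plate with vehicle, the stable agonist NECA at 1 and 10 µM, and NECA plus your old or freshly made antagonist. Add antagonist 30 minutes before NECA, match the DMSO and focus on IFN-γ, usually the more sensitive readout. If only fresh compound reverses the suppression, bin the old stock. If neither does, check dose and receptor selectivity, since A2A matters most here.

Save the full titration until you have reproducible suppression in vehicle wells.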